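A long CRISPR deletion can keep both primer sites and still be undercounted in droplet single-cell sequencing, possibly because its shortened product yields too few reads to pass the filters. Editing then looks lower than it is.

My other reading was on malaria parasites in tissue. Species-specific probes can pass their controls yet miss parasites that a genus-wide probe stains, perhaps because the target RNA is folded. Both methods drop certain members and return a believable tally of the rest.

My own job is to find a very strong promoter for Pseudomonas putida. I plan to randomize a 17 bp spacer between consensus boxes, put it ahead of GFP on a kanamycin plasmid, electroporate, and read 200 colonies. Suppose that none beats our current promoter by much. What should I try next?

I too would be tallying only what gets through, and more sampling cannot restore what a step excludes. Colony formation is my read filter, and the strongest promoters may be my long deletions. I could abandon a design for being too weak when its best members are too strong to clone.

In E. coli, such libraries can lose most variants before colonies appear, even with weakened translation, leaving a false ceiling and an excess of motifs that dampen transcription. For Pseudomonas this is only a suspicion. So next I'll rebuild the library beside a suboptimal 15 bp version and a promoterless one, in replicate, with matched DNA and cells. I'll count colonies and sequence several dozen from each. If yield is low and motifs are skewed, I'll try repressing transcription until measurement, trusting that untested fix only if both measures approach the controls.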